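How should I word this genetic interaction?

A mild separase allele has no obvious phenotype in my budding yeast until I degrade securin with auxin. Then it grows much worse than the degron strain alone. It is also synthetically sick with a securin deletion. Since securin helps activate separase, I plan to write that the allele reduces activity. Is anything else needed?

Treating the degron as a switchable deletion is common, but the two can make cells sick for opposite reasons. Deletion removes securin's activating role and delays anaphase. Depletion leaves some protein and can bring anaphase forward, with separase poorly restrained. Your allele could therefore be hyperactive. The deletion result cannot decide this, because alleles of either direction can aggravate pds1Δ.

The essential control is an extra dose of normal separase. Put a centromeric ESP1 plasmid or empty vector into the degron strain, then spot dilutions at 25°C with and without 500 µM indole-3-acetic acid. Tune the auxin so that the vector strain struggles but still grows.

If added ESP1 makes matters worse, your allele is behaving like extra enzyme, and you should write that it increases separase function in cells. A weaker allele would improve growth. If added ESP1 rescues, reduced function remains plausible. If nothing changes, claim no direction. Experience across backgrounds and degrons is limited, so let your own control decide.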